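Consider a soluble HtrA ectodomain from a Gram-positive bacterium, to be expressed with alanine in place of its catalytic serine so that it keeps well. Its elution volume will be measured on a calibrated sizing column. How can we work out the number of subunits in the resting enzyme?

Elution volume gives apparent mass, and dividing by chain mass estimates the subunit count, n. That count belongs to whichever protein was injected, so n(mutant) = n(wild type) + d, where d is the mutation's effect. One profile cannot determine both unknowns. Nor is d always zero: the wild-type pneumococcal ectodomain is monomeric, despite the family's reputation for trimers, while S234A gives monomers and hexamers without added substrate. Other homologs need their own test. Therefore, size intact, active wild type alongside the mutant, matching column, buffer and loads, and adopt the wild-type count.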